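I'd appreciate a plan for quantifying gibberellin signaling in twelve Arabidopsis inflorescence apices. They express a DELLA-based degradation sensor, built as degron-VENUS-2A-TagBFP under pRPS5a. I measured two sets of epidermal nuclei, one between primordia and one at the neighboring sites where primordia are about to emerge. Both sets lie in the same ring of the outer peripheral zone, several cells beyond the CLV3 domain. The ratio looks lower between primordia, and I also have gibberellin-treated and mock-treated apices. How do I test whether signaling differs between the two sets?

You can compare the two sets directly, pairing them within each plant. This reporter design needs extra care when a comparison includes the meristem center, where VENUS/TagBFP drops even without a degron and can exaggerate stem-cell signaling. All your nuclei lie in the outer periphery, where the degron-free ratio is nearly even. The central drop therefore does not enter your comparison, and you need no baseline correction.

1. Confirm that the stacks share acquisition settings. Subtract background in each channel, and exclude nuclei that are saturated or have too little TagBFP to measure. Keep nuclei with faint VENUS and good TagBFP, because they may be the strongest responders.

2. Check that nuclei were assigned to the two sets by their position relative to the primordia. Drawing regions around low ratios would build the answer into the analysis.

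3. Calculate VENUS/TagBFP for every epidermal nucleus, and take the median of each set in each apex.

4. Divide the median between primordia by the median at the emerging sites. This gives twelve values, one per plant. Plants are your replicates, since nuclei in one apex are not independent.

5. Average these values and bootstrap the plants for a 95% confidence interval. An interval wholly below one supports higher gibberellin signaling between primordia. Plot the individual plants alongside the mean.

6. Use your treated and mock apices to confirm that gibberellin lowers the ratio in this ring.

7. For the figure, align the rings by primordium position and display a constant minus the ratio, so that stronger signaling has a higher value. Use the same constant throughout, such as 3 if it exceeds every ratio.

Describe any difference as one in signaling, because sensor degradation depends on receptors as well as on gibberellin concentration.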